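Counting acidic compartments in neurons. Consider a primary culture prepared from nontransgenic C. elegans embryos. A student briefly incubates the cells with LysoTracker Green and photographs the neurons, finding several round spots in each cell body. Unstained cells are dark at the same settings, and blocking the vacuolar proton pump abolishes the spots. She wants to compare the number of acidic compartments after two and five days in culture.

Similar spots can mislead when worm neurons express mNeonGreen, which can form largely immobile foci by itself. Such experiments need a tag-only control and a swap to monomeric EYFP. These cells express no fluorescent protein, however, and their signal comes from a small dye that accumulates in acid, so neither step applies.

The student should count as usual. She keeps dye loading and imaging constant, applies one threshold to coded, unsaturated images, and averages spots per cell body within each culture. She then compares the two ages using independent cultures as replicates.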